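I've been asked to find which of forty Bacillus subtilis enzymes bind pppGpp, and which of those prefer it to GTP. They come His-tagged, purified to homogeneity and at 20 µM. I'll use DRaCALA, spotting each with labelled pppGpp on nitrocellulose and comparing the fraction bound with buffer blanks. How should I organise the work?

If I test specificity only on positives, one reading decides what gets examined again. Such a gate loses real cases whenever something unrelated makes them look unremarkable. In lysate screens, GTP-binding proteins probably do this by capturing probe and widening the plate's spread, which is why whole libraries are worth running both with and without 100 µM GTP.

But that needs other proteins in the well, or other wells setting the bar. Each of my wells holds one pure protein, judged against buffer, so GTP has no background to clear away. I'll spot all forty without competitor, then take the positives through binding curves and competition with unlabelled GTP and pppGpp.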